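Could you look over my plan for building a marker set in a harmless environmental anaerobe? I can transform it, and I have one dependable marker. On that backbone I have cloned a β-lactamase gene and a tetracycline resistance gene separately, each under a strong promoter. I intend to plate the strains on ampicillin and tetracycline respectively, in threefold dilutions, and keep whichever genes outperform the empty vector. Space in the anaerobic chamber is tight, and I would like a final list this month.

Add carbenicillin to the first round for your β-lactamase, even if that means pouring fewer ampicillin plates. Such a gene can look useless on ampicillin agar and still select well with the related drug, so your current rule could throw it away.

Next, run every drug in broth too. Protection can appear in liquid when plates show none, and you may end up isolating and maintaining clones under different conditions.

Save space by putting the marked and empty-vector strains on halves of one plate, and spend the savings on closer doses: 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml for each drug. Threefold dilutions can straddle the entire useful range. That range runs from the first dose that completely stops the control to the last that lets the marked strain grow. If they fail at the same step, fill in the gap beneath it.

Confirm promising doses with a new transformation and a no-DNA control, and check colonies for the plasmid. If the tetracycline gene fails throughout, try another, since genes against one drug can behave differently. Make your final list by gene, drug and medium, leaving untested combinations open.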